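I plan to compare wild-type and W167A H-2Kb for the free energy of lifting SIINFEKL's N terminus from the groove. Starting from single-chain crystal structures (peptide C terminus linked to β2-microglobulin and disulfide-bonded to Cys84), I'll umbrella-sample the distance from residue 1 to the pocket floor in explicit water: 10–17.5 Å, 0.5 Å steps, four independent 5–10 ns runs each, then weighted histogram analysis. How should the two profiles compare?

W167A should give the shallower profile, with a lower free-energy cost for lifting the N terminus, although both should favour the bound state. Trp167 walls off the end of the A pocket and packs against residue 1. Replacing it with alanine removes those contacts and lets water compete more readily for the amino group's hydrogen bonds.

Might the linker and disulfide distort this? They hold the opposite end of the peptide, roughly 20 Å away, where Leu8 is already anchored and should stay put during this limited lift. Both constructs also share them, so any small effect should largely cancel. Expect the curves to separate as the pocket contacts break, with wild type climbing higher.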